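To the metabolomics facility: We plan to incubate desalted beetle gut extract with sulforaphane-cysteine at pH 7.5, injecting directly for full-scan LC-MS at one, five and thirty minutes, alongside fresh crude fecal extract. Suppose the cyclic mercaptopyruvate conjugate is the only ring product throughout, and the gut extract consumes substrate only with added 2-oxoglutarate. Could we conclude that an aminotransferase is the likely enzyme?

Thanks for asking. You would be naming a reaction from its end product, which is risky when a short-lived compound has time to turn into that product before measurement. Your conjugate can arise that way during purification, from a 4-amino analogue one dalton lighter. That analogue keeps the cysteine nitrogen and points toward oxidation.

For this to mislead you, though, the analogue must be there to begin with. Your scans would cover its mass in unpurified material, even after one minute, and you are supposing that no second ring product appears. Dependence on a keto acid is also just what transamination predicts. On that result, go ahead and shortlist the gut's aminotransferases for cloning.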